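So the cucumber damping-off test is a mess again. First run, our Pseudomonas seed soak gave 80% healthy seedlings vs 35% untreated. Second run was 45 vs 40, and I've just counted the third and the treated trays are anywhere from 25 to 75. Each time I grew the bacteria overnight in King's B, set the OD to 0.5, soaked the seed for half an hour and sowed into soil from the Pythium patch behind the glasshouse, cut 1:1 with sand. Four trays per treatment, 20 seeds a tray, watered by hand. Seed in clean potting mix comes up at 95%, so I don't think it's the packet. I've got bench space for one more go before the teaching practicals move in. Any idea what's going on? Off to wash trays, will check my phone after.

My best bet is uneven Pythium pressure from the field soil, amplified by hand watering. For the last run:

1. Sieve and thoroughly mix one batch of soil. If you have a Pythium culture, adding it evenly to pasteurised soil is more repeatable.
2. Water trays to the same weight, on separate saucers.
3. Use eight trays per treatment in randomised blocks, soaking controls in buffer.
4. Check the dose, since OD doesn't measure live cells on seed. Wash cells from cultures of the same age, sow promptly and plate washings from ten seeds, aiming for around ten million CFU per seed. If low, coat using 1% methylcellulose.

Scattered controls would implicate soil or water. Steady controls and good counts with little protection would suggest run one flattered the strain.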